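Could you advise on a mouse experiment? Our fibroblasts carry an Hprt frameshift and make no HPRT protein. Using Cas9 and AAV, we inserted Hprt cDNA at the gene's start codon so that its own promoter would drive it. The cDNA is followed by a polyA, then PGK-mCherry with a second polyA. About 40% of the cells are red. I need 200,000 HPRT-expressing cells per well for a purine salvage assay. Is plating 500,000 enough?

Red cells arise whenever PGK drives mCherry, whether or not the cDNA is expressed. That internal promoter may also suppress the native one despite the polyA, so your cells could contain almost no HPRT. The evidence is narrow, the mechanism is unproven and some loci tolerate this layout, so test yours before plating.

1. Stain for HPRT in edited, unedited, donor-only and wild-type cells, and compare intensities.
2. Divide the background-corrected HPRT-positive fraction by the red fraction. Trust mCherry only if the ratio is near one.
3. If it is low, run junction PCR with one primer outside the homology arm. Frequent correct integration without protein calls for redesign, and sorting will not help.
4. In that case, rebuild as cDNA without its stop codon, P2A, mCherry, WPRE and polyA, with no internal promoter. Both proteins then come from one transcript. Use arms of about 850 bp, stay below about 4.7 kb and stain again.

Plate 200,000 divided by the measured HPRT-positive fraction. Your 500,000 is enough only if that fraction reaches 40%.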